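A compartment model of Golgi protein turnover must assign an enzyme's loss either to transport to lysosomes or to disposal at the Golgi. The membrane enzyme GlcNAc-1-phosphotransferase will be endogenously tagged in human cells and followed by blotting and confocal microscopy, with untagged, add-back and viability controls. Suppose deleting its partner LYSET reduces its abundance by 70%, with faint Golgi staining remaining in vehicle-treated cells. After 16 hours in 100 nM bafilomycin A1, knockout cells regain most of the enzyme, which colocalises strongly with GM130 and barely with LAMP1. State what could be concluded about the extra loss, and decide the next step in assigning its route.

A 70% fall that is reversed by add-back ties the enzyme's abundance to LYSET. Endogenous tagging avoids overexpression artefacts, while the untagged and viability controls address background staining and gross toxicity. Recovery in bafilomycin then suggests that much of the extra loss depends on the V-ATPase, provided the drug has not substantially increased synthesis.

The location of the recovered enzyme seems to favour disposal at the Golgi. If bafilomycin merely stopped lysosomal digestion, enzyme delivered to lysosomes should accumulate with LAMP1, whereas it appears with GM130. That inference, however, requires transport to continue normally during treatment. The V-ATPase also acidifies the Golgi and endosomes, and sixteen hours of inhibition can disrupt sorting and onward traffic. Enzyme normally destined for lysosomes could therefore be held at its starting point. Equally, raising Golgi pH could inhibit a local disposal process. Both routes predict restored abundance, strong GM130 overlap and little LAMP1 overlap.

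The faint Golgi staining in vehicle-treated cells does not settle the matter, because either route begins there and rapid destruction would leave little signal elsewhere. Sharper imaging would only locate the drug-induced pool more precisely, and chloroquine or ammonium chloride would repeat the confound by neutralising several compartments.

A discriminating experiment must slow lysosomal proteolysis while leaving pH gradients intact. The next step is therefore to treat knockout and add-back cells with E-64d, leupeptin and pepstatin A, and repeat the blotting and imaging. Accumulation of a known lysosomal substrate, such as LC3-II, should confirm that inhibition worked, with the treatment adjusted if it did not.

If the missing enzyme reappears in LAMP1 compartments preferentially in the knockout, the recovered share can be assigned to lysosomal transport. If effective inhibition rescues little, a non-lysosomal route becomes more likely, although Golgi disposal would remain provisional because return to the ER for degradation could give the same result. Until then, the model should record the extra loss as bafilomycin-sensitive and leave its route unassigned.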